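When we call a marker specific, we mean that it was absent from the other places somebody looked. Look somewhere new, and the claim may fail.

Take γGT-Cre, a tool for deleting genes in mouse kidney. A leg bone can test clean while the spine, which has a different embryonic origin, undergoes deletion. That possibly deforms the vertebrae, and a shortened mouse is then blamed on its kidneys.

Or take the antibody against Ly6G, given to clear neutrophils. In allergic lungs, many eosinophils also display Ly6G and can disappear too, probably by direct depletion. Both tools reach an unintended population, and the intended one gets the credit.

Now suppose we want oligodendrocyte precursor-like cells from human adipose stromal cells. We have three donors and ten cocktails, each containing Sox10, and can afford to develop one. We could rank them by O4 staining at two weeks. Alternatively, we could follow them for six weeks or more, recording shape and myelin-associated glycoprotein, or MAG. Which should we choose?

O4 is our selective tool, and cells that respond to Sox10 without converting would be our spine or our eosinophils. Such cells exist in rat adipose cultures, where Sox10 alone drives O4 and proliferation. If human cells behave similarly, we could spend our budget developing an incomplete cocktail.

Take the second route. No analogy would tell you this, but in the rat cultures MAG starts out absent and appears unusually early, while MBP, MOG, CNPase and O1 are there from the outset. The first converted cells need three to four weeks.

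Human markers and timing must be established afresh. Run vector-only and Sox10-only wells for every donor, and reject any marker that either expresses widely. Sample at four and six weeks, keeping later plates in reserve. If MAG passes, rank by the percentage of cells combining it with a small body and branched processes.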